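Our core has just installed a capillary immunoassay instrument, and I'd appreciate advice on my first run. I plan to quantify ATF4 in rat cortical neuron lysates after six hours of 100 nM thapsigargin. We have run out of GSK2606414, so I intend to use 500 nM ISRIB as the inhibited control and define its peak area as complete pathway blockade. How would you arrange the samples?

Reorder GSK2606414 and use it at 2 µM as your ATF4 suppression control. PERK inhibition should shrink that peak substantially, whereas ISRIB may leave it almost full size in these neurons even while restoring part of their protein synthesis. Defining that peak as complete blockade would distort your entire scale, whatever instrument you use.

Run vehicle, thapsigargin, and thapsigargin with each drug separately. Add matching HEK293 samples, where good ISRIB should suppress ATF4. It also does so in the non-neuronal cells of cortical cultures, so stain sister coverslips for ATF4 and MAP2 to locate any decrease.

To see whether ISRIB acts in the neurons themselves, pulse other coverslips at five hours with 50 µM homopropargylglycine for half an hour in medium lacking methionine. Click-label them and measure MAP2-positive cells, with cycloheximide as the negative control.

Convert peak areas and fluorescence separately to (thapsigargin − combination)/(thapsigargin − vehicle). With ISRIB, expect little reversal for ATF4 and partial reversal for translation. The literature is small and divided, so use this first run to test that expectation.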